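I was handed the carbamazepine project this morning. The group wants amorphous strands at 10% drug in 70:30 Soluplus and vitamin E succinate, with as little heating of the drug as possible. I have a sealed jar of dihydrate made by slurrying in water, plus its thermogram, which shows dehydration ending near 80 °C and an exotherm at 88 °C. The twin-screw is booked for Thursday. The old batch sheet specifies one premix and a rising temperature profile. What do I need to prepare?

I need a second feeder. That exotherm suggests the drug is briefly disordered after dehydration, and in a premix it could recrystallize before the Soluplus flows. I'll melt the polymer and plasticizer alone at 140 °C, cool the melt to about 60 °C, and check it with a probe. Then I'll meter in the dihydrate, still fully hydrated, right before a 90° kneading block, so it gets mixed while disordered. The remaining zones stay at 60 °C. To confirm the benefit, I'll run anhydrous drug identically and compare the strands between crossed polarizers.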